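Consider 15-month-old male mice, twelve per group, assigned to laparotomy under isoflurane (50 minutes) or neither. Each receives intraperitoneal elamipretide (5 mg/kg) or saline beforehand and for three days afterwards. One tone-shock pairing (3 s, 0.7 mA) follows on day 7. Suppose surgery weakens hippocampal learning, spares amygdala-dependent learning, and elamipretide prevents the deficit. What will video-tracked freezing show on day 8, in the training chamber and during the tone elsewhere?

I start with the shock, which becomes associated with both the chamber and the tone. Learning the chamber needs the hippocampus as well as the amygdala, whereas a tone paired directly with shock can be learned largely without the hippocampus. A hippocampal deficit should therefore weaken the first memory and leave the second available the next day.

Could the training hide that difference by pushing every mouse to a floor or ceiling? A three-second, 0.7 mA shock is clearly aversive, so I expect learning, but a single pairing is unlikely to saturate contextual freezing. There should be room to see a reduction.

The memory then has to become stillness, which the software turns into a percentage. Here I wonder about soreness, lethargy or altered anxiety, since the camera can count inactivity as fear. However, testing comes eight days after surgery and five days after the last injection, when the anaesthetic has long cleared and gross movement should have recovered. Residual lethargy would also raise apparent freezing, working against the predicted deficit. To mimic that deficit, surgery would need to cause substantial hyperactivity, which should also show before the training shock and in the new chamber before the tone. Those baselines can be read from the same videos, and I expect any differences to be too small to change the pattern.

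In the training chamber, then, I expect the surgery-plus-saline mice to freeze less than unoperated mice, and the surgery-plus-elamipretide mice to freeze at about control levels. Elamipretide alone should make little difference. In the altered setting, all four groups should freeze relatively little before the tone and increase to similar levels while it sounds.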